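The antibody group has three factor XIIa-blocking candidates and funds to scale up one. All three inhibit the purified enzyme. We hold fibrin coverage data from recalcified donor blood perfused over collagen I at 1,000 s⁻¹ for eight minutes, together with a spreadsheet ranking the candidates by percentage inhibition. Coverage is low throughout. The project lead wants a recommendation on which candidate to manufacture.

Repeat the comparison with collagen plus immobilised tissue factor (TF) as the deciding surface. Collagen alone makes so little fibrin that the present ranking may be noise. TF raises the baseline without necessarily bypassing factor XIIa, so blockade can remove more fibrin in absolute terms.

1. Apply paired 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block. This placement keeps TF from washing onto plain collagen.
2. Titrate TF using vehicle and corn trypsin inhibitor (CTI). More TF shortens onset, so choose a coating on which vehicle fibrin builds mainly between four and eight minutes.
3. From every donor, prepare vehicle, each candidate at matched concentrations, CTI (40 µg/mL at collection), inactivated factor VIIa (1 µM), and both reference blockers together. The references show what each pathway contributes.
4. Mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂ just before the chamber, to limit upstream clotting. Perfuse at 1,000 s⁻¹ for eight minutes.
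5. Image platelets and fibrin every two minutes, and record time to first fibrin. Set the threshold above platelet-bound fibrinogen so that it is not counted as fibrin.
6. Verify that TF accelerates fibrin, inactivated factor VIIa suppresses it, and the combined blockers outperform either alone. Evidence for this approach is thin and other laboratories' results are mixed, so if CTI has no effect, adjust TF before ranking anything.
7. Calculate Δ = vehicle coverage − inhibited coverage for each donor and surface, then Δ(with TF) − Δ(without TF). Show baselines, and omit percentages near background, where they are unstable.
8. Recommend the candidate with the largest consistent Δ on collagen/TF, or report a tie if variation hides the differences. Activity there does not itself show poor selectivity. Do not extend the ranking to venous shear, soluble TF, denser TF coatings or static plasma.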